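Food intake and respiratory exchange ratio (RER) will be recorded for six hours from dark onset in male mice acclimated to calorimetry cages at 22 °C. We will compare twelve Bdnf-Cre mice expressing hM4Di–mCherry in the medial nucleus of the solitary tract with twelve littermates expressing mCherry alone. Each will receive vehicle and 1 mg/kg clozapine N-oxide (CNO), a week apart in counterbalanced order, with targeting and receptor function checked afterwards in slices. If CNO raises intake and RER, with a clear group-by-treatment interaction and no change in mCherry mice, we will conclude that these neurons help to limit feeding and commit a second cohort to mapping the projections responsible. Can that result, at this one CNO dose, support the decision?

Let's start with the drug, since CNO can convert to clozapine and affect arousal or appetite by itself. The mCherry littermates get the same dose, though, so a general drug effect should show up in them too, and you require both no change there and a clear interaction. Could simply expressing hM4Di alter feeding? Perhaps, but each mouse is compared with its own vehicle night, which removes a standing difference. Injection stress occurs on both nights, and the counterbalancing and week's gap deal with order and carryover.

Then I wonder whether the cages could misread an inhibited mouse. If it gnawed and spilled more, the hopper would overstate its intake. But spilled food doesn't raise RER, whereas eating more carbohydrate does, so the two readings together favour real consumption. That also means the RER rise wouldn't establish a separate metabolic action, but you aren't claiming one. This nucleus influences breathing too, and blowing off carbon dioxide can lift RER, although body stores are too small to sustain that for six hours, and it wouldn't empty the hopper. Housing at 22 °C and testing at dark onset raise baseline intake in both groups, which might hide an increase but wouldn't create your interaction.

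What about the cells themselves? Virus could reach the area postrema or the vagal motor nucleus, or the receptor might fail to inhibit, but those are what your slice checks of targeting and function address.

That leaves the single dose. More doses would tell you how the effect scales, and would help if you saw nothing, since inhibition might have been too weak. With a positive result, though, specificity comes from the effect requiring both receptor and drug, and one dose can show that. If inhibiting these neurons increases eating, they help to limit it in these males under these conditions, which is all the mapping needs.

So yes, that result would support committing the second cohort. Run it as planned.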